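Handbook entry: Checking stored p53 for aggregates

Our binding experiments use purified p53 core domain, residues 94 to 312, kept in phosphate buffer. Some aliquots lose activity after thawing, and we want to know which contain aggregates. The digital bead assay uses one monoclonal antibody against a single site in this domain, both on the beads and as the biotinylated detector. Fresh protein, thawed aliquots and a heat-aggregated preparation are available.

This construct ends before the tetramerisation domain, so its normal state is a monomer. Full-length p53 forms dimers and tetramers that can bind the same antibody twice, which probably explains high readings in healthy plasma. Such samples call for a detector against an epitope exposed by unfolding. Here, each normal molecule offers only one site, so keep the existing pair.

1. Run buffer and fresh protein first. Both should read low, because capture occupies a monomer's only epitope.
2. Include the heated preparation to show that the assay responds. Do not calibrate with it, because its aggregates vary in size and structure.
3. Bring all aliquots to the same protein concentration, so that loading cannot explain a difference.
4. Capture, add detector and add enzyme conjugate, washing after each step to remove unbound material. Use several dilutions to stay within range.
5. Flag aliquots that repeatedly exceed both fresh protein and the blank mean plus 2.5 standard deviations. Their signal indicates that molecules have joined together, so read it as aggregation.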